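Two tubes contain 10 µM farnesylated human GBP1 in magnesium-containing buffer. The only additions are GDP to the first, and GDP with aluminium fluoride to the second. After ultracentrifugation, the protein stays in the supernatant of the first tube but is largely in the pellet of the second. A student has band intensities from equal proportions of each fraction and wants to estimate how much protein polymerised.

Pelleted protein is the sum of free polymer and membrane-bound protein. That sum misleads when vesicles are present, particularly Folch fraction I vesicles, which tend to stay bare while discs and stacks form beside them. Reports on that preference are mixed, so check it whenever you use those lipids.

These tubes contain no lipid, making the membrane term zero. The ordinary calculation therefore holds: the polymerised fraction is pellet/(pellet + supernatant). Calculate it for the activated tube, subtract the GDP-only value as background, and report the result as sedimentable polymer.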